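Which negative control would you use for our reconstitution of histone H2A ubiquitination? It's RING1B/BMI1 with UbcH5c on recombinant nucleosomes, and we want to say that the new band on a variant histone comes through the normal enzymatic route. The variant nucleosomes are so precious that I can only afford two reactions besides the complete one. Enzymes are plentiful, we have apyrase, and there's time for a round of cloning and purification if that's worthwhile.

I would use these two, and the first is worth the cloning:

1. Substitute UbcH5c C85A at the same concentration. Loss of the band shows that it requires the E2's catalytic cysteine, which no omission can establish. This also exposes any band already in the nucleosome prep. Use alanine, since serine still accepts ubiquitin. Check beforehand that the mutant is folded and that only the wild type charges, using a nonreducing gel.
2. Leave out RING1B/BMI1, because UbcH5c can modify histones weakly without a ligase.

If the mutant prep fails, leave out E1 instead, which shows only that ubiquitin activation is required. This is cleaner than apyrase, which you don't need with purified components.

Take all three reactions from one master mix, stop them together in reducing sample buffer, and blot for the variant. First use ordinary nucleosomes to find the shortest incubation and smallest load giving a clear band.

RING1B I53A, which impairs E2 binding, is worth making only if you need to implicate that interface specifically. It would replace the second control, but can retain some activity.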